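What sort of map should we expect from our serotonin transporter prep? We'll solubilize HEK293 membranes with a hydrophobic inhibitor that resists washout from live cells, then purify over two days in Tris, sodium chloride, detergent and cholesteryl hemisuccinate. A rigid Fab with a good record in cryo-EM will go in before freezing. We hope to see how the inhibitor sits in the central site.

Particle size is the customary fear with these transporters, but your Fab should take care of alignment.

The less secure assumption is that resistance to washout travels with the protein from cell to micelle. Binding kinetics belong to the conditions in which they were measured, and you will be removing both bilayer and ion gradients. After two days without added inhibitor, you could get a sharp map with a vacant site, and wrongly decide that the compound binds elsewhere.

I can't predict that for your protein. Some transporters keep their ligands, and the record across laboratories is uneven. But VMAT2 can finish purification without the reserpine it was extracted in, although that drug is considered nearly irreversible. Why is unresolved. The purified protein can still bind it, with no gradient to help.

So split your purified sample, and give half 100 µM inhibitor, in molar excess, for two hours on ice as a first attempt. Freeze both halves and compare the sites. Density in both would mean that early dosing suffices, while density only in the redosed half would make that step essential. Do this even if the inhibitor shifts your size-exclusion peak, because an acquired host complex can produce a shift without bound drug or an oligomer.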